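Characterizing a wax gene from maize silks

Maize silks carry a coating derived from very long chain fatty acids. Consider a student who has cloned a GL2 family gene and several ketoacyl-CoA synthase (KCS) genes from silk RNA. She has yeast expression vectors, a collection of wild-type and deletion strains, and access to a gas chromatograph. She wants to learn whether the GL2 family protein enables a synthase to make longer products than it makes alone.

The choice that matters most is the expression regime. Routine GAL1 induction for 48 hours can leave a maize pair at 28:0, the host's own limit, while roughly doubling existing products. A protein capable of supporting 30:0 synthesis is then mistaken for one that affects only yield. The following procedure reduces that risk.

1. Select a KCS closely related to CER6. Clone it and the accessory gene behind the constitutive GPD (TDH3) promoter on high-copy plasmids.
2. Transform a wild-type diploid that retains its native elongase. Haploid elongase mutants may show no extension despite expressing the genes, although the deletions are not the proven cause.
3. Prepare empty-vector, KCS-only and accessory-only controls in that host.
4. Grow replicate cultures in selective glucose medium at 30°C for 72 hours. Keep promoter, sugar and duration together, as it is not known which is responsible for the benefit.
5. Analyze the fatty acids, using standards to verify that small quantities of 30:0 and longer products can be seen.
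6. Record total amount and maximum length independently. Extension is supported by a longer product found with the pair and in none of the controls.
7. Repeat the test in a second diploid strain.

A missing product is provisional. Report it with the promoter, medium, harvest time and host, noting that these may conceal extension. To learn which culture variable matters, grow GAL1 constructs on galactose and GPD constructs on both glucose and galactose, sampling each at 48 and 72 hours.

A positive result also has limits. It may rely on yeast components, and it establishes neither direct binding nor the mechanism in silks. Yeast may stop at 30 carbons where maize reaches about 34, so test the conclusion with plant mutants or complementation. Finally, this starting regime rests on a few maize pairs, and Arabidopsis pairs can extend chains under galactose induction.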